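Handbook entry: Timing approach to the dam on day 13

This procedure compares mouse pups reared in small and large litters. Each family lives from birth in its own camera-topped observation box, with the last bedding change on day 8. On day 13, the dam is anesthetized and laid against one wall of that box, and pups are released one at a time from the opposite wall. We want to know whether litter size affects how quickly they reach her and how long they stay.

Use the floor that is already there. Freezing becomes a concern when pups this young are moved onto completely clean bedding, where maternal scent alone may not get them walking. Such arenas need about 30 cc of soiled home bedding for each 100 cc of clean. Here the arena is the family's living space and carries five days of its odor, so no mixture is required.

1. Transfer the pups and their nest to a warmed holding container. Chilled pups move slowly, and a nest left behind would compete with the dam.
2. Rake the existing bedding flat, so that no mound blocks or attracts a pup.
3. Place the anesthetized dam on her mark and keep her warm. A constant position makes distances comparable.
4. Release one pup and film for five minutes, giving every animal the same opportunity. Rake again afterward to break up its trail.
5. Log arrival time, time beside the dam and immobility, because staying still differs from wandering elsewhere.
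6. Retain non-arrivals as censored values, since they might have arrived later. Include litter in the model, since siblings are not independent.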